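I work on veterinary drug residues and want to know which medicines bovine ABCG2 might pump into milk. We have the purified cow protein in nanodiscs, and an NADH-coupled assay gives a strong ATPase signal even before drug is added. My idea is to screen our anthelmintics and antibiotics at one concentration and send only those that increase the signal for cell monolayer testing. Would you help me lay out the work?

An ATPase rate averages over empty and drug-carrying transporters: v ≈ (1 − f) × v_empty + f × v_loaded, with f the share carrying drug. When empty turnover is fast, a drug that is pumped perfectly well can pull the average down. Your filter could therefore discard medicines that reach milk.

Human ABCG2 behaves this way with topotecan, which accelerates hydrolysis in liposomes but slows it in nanodiscs, probably by hindering closure. The less bulky estrone-3-sulfate accelerates it in either setting, so a strong baseline leaves room for movement both ways. That precedent is limited, and you will need to check it with the cow protein.

Start by running those two compounds, solvent and Ko143 on a single preparation. Screen your medicines at several concentrations and, above all, advance those that lower the signal as well as those that raise it. Retest in fresh discs and in proteoliposomes, comparing rates per milligram of transporter. Include the flat responders, since equal loaded and empty speeds would hide a substrate. Let directional, Ko143-sensitive movement of each drug across your monolayers decide whether it is transported.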